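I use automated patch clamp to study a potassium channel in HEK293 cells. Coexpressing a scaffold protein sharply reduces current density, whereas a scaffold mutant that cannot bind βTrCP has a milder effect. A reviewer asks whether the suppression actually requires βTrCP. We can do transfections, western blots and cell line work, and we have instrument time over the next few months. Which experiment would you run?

Most people would cotransfect F-box-deleted βTrCP and see whether the current returns. If it didn't, you would have no answer, because that construct can miss a dependent target at any dose tested even while stabilizing a control. Evidence for this comes from very few settings, so your channel needs its own genetic test.

Generate cells lacking both βTrCP1 and βTrCP2, with every allele sequenced, and derive one stable add-back per paralog. They need not substitute for each other; HIV-1 Vpu depends chiefly on βTrCP2.

Record from parental, knockout and restored cells with no scaffold, wild-type scaffold, or mutant. Within each line, divide current density without scaffold by that with scaffold. Dependence predicts a value nearer one in the knockout and renewed suppression with the appropriate paralog. Wild type and mutant should differ only where that paralog is present, although a mutation that disrupts other interactions can preserve the difference.

Blot for the channel and a known substrate as well, but keep current as your endpoint, since recovered protein may not be functional.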